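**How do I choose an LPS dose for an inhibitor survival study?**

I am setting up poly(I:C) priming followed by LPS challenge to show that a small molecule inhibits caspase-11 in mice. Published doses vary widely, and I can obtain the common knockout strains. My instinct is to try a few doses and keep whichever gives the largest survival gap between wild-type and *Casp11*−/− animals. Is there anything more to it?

Deaths in poly(I:C)-primed mice can depend on TLR4 and caspase-11 at the same time. Priming induces caspase-11 without TLR4, but a moderate challenge may still need that receptor to be lethal. Your widest gap could therefore fall just where a pure TLR4 antagonist would also rescue.

Let *Tlr4*−/− mice set the dose. Prime them, wild types and *Casp11*−/− mice with 10 mg/kg poly(I:C), wait seven hours, and try ultrapure LPS at around 25 mg/kg in PBS, giving both intraperitoneally. The evidence for that number is limited to one colony, so bracket it with your own lot. Keep the lowest dose at which the TLR4 knockouts reliably reach humane endpoints, and observe for more than two days because they decline slowly.

Caspase-11 knockouts must retain an edge, although perhaps only a quarter will live. Resist backing off to improve that. If no dose does both, survival cannot answer your question.

Finally, compare drug with vehicle in wild types and TLR4 knockouts. A benefit in the latter cannot come from TLR4 blockade.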